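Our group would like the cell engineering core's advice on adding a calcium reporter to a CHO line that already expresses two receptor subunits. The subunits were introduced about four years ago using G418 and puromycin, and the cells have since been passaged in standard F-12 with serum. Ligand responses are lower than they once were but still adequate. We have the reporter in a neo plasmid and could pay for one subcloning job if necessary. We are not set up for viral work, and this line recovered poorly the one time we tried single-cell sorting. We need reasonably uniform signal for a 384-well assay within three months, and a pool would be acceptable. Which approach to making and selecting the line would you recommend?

We recommend spending your subcloning job on moving the reporter into a hygromycin vector and making a stable pool. Your cells probably remain G418 resistant, so the neo plasmid would give little or no selection. Choose an EF1α or CAG promoter driving the reporter with IRES-linked resistance, so that most survivors express it.

During cloning, thaw an early vial if you have one and compare ligand responses. The decline probably reflects receptor loss or silencing without selection. Test a spare flask in G418 and puromycin for two weeks, then bank and use whichever population responds best. Alongside this, run a hygromycin kill curve from 100 to 800 µg/ml.

Transfect linearized plasmid, begin selection at 48 hours, and continue for about two weeks, until untransfected controls are dead. Keep two or three independent pools, each from hundreds of colonies. Freeze them early and maintain on all three drugs at about half strength. By week eight, you should be testing in 384-well plates, using ionomycin to confirm reporter function and aiming for a ligand Z′ above 0.5. Averaging thousands of cells per well usually makes a pool uniform enough.

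If it is too variable, try a gentle bulk sort for medium brightness, which is much better tolerated than single-cell sorting. A no-wash calcium dye on the existing line is your fallback for the deadline.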